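A hasty reader of paired pipette recordings would conclude that neurons in the rat's CA3 region hardly connect. Imaging without pipettes can find several times more connections. Solution leaking from the approaching tips possibly suppresses transmission, in which case every additional pair carries the same bias.

Similarly, a genetic line that labels fly neurons can apparently stunt their branches, perhaps by harming the cells. Finding short branches in brain after brain proves little, since all share that line. In each case, repeating the observation repeats the intervention.

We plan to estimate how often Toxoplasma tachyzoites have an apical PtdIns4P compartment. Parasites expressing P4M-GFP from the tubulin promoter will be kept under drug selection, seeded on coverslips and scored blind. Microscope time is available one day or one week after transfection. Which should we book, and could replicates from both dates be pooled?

Every replicate here is observed through something that touches a live process, so agreement among them could reflect a shared disturbance.

- The pipette and the fly line correspond to P4M.
- Transmission and branch growth correspond to dense granule maturation.
- More pairs or brains correspond to more coverslips.
- Lost connections and branches correspond, with the direction reversed, to an added compartment.

Plentiful P4M gathers granule cargo into a Golgi-like spot of small vesicles, probably by sequestering the lipid. Expect it in over half of expressing vacuoles after a day and about nine-tenths after a week, despite normal growth. Either date would overstate the native frequency, and pooling would mix two exposures.

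Book the early session for a revised comparison of dim GOLPH3, which binds weakly, P4M, non-binding P4M K568A and probe-free parasites. Score the cargo GRA3 as dispersed, clustered or absent in at least 50 vacuoles per group, in three replicates. Count lipid pools only at probe levels that leave GRA3 looking as it does without a probe.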